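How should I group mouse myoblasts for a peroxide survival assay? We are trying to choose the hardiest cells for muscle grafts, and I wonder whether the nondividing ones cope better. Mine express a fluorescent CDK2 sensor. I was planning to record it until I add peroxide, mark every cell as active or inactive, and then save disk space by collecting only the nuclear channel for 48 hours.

Leave the sensor channel on. Oxidative stress can make many active cells quiescent, and if they then survive well, your active group will look deceptively hardy. Should half switch and match the inactive cells' survival, the apparent advantage halves.

Use complete traces to build three survival curves, for lineages inactive from the outset, those shutting down later and those never shutting down. Add myoblasts unable to enter quiescence, such as a validated p21 knockout, and look for excess death relative to vehicle. This behavior is documented in epithelial culture, so check its frequency in muscle cells.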